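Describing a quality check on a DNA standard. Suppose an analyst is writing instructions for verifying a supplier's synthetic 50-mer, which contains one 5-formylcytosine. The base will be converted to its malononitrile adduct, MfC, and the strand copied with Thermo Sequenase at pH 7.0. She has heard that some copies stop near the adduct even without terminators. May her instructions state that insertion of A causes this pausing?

Yes. On short synthetic templates under these conditions, the enzyme incorporates either A or G opposite MfC, and incorporating A makes it pause. Adding dATP because the adduct "reads as T" therefore encourages the wrong event. Cleaner read-through comes from lowering dATP to 37.5 µM and raising dGTP to 150 µM, with dCTP and dTTP at 75 µM each. She should name A insertion as the cause, leave aside the unanswered question of how it holds up the enzyme, and prescribe this mix with a terminator-free lane to reveal the remaining stops.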